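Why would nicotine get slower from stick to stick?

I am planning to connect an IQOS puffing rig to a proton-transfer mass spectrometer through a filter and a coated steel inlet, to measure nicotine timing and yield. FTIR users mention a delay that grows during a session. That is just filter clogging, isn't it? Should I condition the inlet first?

Conditioning is the usual first move, but on FTIR it wastes the least delayed sticks: IQOS nicotine initially tracks the other gases, then drops steadily behind. Clogging could contribute, although the leading suspect is nicotine depositing and returning to the vapour. Your inlet and spectrometer may or may not show the effect.

Starting clean, follow nicotine's full area and its delay behind acetaldehyde across ten sticks. Clean, change the filter and check recovery with another. If nothing shifts, keep them all. Otherwise, try four-stick runs, each starting clean, and accept their yields once direct pad samples agree.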